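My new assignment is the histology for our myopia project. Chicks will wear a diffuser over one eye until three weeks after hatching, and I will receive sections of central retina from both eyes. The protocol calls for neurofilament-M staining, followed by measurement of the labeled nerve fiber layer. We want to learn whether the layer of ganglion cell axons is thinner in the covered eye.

Seeing neurofilament-M used for ganglion cells in chick makes me stop and think about age. In central retina on embryonic days 5–6, it transiently labels precursors of the other neuronal classes as well. If I were counting cell bodies then, I would have to call the total mixed and try something like Islet1 with Prox1 exclusion.

These birds will be three weeks past hatching, and that precursor labeling will be long gone. I will also be measuring axons in the mature nerve fiber layer, where neurofilament-M remains a suitable marker. A panel for sorting young cell bodies would add nothing to that measurement.

My effort belongs in ordinary sampling. The layer's thickness varies across the retina, so I need matching locations in the two eyes. I should cut perpendicular to the surface, since oblique sections exaggerate thickness, and measure coded images so that I cannot tell which eye was covered. I will stain for neurofilament-M as the protocol says and compare the thickness within each bird.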